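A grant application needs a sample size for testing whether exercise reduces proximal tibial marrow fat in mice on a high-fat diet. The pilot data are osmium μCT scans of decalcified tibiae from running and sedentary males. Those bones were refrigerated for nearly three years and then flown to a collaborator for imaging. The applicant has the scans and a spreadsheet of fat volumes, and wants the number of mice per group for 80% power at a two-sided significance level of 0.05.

The usual approximation is n = 2(1.96 + 0.84)²σ²/Δ² per group, where Δ is the difference to detect and σ is the within-group standard deviation. Both inputs depend on what happened to the pilot bones.

After years of storage and a flight, a tibia may rupture proximally and shed marrow. Its measured proximal fat is then Y = RX, where X is the true volume and R is the fraction retained. Suppose that R is independent of X, with mean r in both groups. The observed difference becomes rΔ, and the variance becomes r²σ² + Var(R)E[X²].

The ratio that determines n therefore rises from σ²/Δ² to σ²/Δ² + Var(R)E[X²]/(r²Δ²). Mixing damaged and intact bones thus demands too many mice. If runners suffered more ruptures, the apparent benefit could instead grow and suggest too few. Dividing by marrow volume leaves R in the result, and distal staining cannot reveal R because distal fat is spared. With no established correction, the inputs must come from intact bones.

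1. Retrieve each bone's storage, transport and batch records.
2. Before interpolating contours, view all cross-sections blind to group, with the faint wall visible. Label a bone ruptured if the wall is split and marrow is missing or escaping. Neither a vascular canal nor scant stain is sufficient.
3. Measure fat as voxel count × voxel volume at one threshold, from the growth plate to the tibia-fibula junction and separately below it.
4. Count ruptures per group, and compare ruptured with intact bones within each. Marrow loss predicts reduced proximal and total values alongside similar distal values. This check matters because the evidence is limited and neither storage nor flight is a proven cause.
5. Estimate σ and a plausible Δ from intact bones, calculate n and round upwards. State how many bones contributed, and try a range of inputs if few remain.

If either group has no intact bones, its proximal values are lower bounds and cannot set Δ. Use promptly processed pilot bones instead.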